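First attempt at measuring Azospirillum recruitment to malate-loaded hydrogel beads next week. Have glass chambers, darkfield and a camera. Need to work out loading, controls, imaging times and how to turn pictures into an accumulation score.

I'd start with one bead per chamber, loaded with 10 mM malate, and score cell density beside it relative to the far field. Use 2% agarose beads about 0.5 mm across, with a spacer that just holds them still. Alginate is better if you're developing an inoculant carrier, but phosphate buffer softens it.

- Grow cells in minimal malate medium with ammonium to an OD600 of 0.3 to 0.5. Wash gently two or three times into 10 mM phosphate with 0.1 mM EDTA at pH 7, adjust to about 0.05 and rest for 30 to 60 minutes. Check that most are swimming.
- Soak beads overnight in neutralised malate in the same buffer, adding 0.1 and 1 mM once the assay works. Rinse for only a few seconds, because malate escapes quickly.
- Run buffer-only beads, plus malate beads with matching malate in the suspension to remove the gradient. Avoid killed or nonmotile cells as the baseline, since loading may leave a cell-free layer beside the bead that only swimmers cross quickly, inflating apparent attraction. Aim for three chambers per condition on each of three culture days.
- Use 10x and record five-second clips immediately and at 1, 2, 5, 10 and 20 minutes, always at mid-depth. Fix exposure and gain in a pilot run so that the densest band doesn't saturate.

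For scoring, subtract each clip's median image to remove stuck cells and static glare. Count cells per area in 25 µm rings from the bead surface. Divide the density at 25 to 200 µm by that at least 1 mm away, so that 1 means no accumulation. Compare with blank beads at one time chosen from the pilot, treating cultures as your replicates. If cells overlap, use raw intensity minus a cell-free bead image, checking linearity with a dilution series.

The main trap is Azospirillum's strong aerotaxis. Keep beads several millimetres from bubbles and open edges. Malate consumption also creates an oxygen gradient, so trust early accumulation most, especially if it persists with fivefold fewer cells.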